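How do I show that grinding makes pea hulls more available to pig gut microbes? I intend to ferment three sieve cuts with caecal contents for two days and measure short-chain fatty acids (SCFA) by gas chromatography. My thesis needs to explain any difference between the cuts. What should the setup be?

First run fine and coarse glass beads, sized like your cuts, against bead-free cultures, all with the same inoculum and fermentable carbon. Test your hull mass and a much higher one, since glass can offer less surface per gram. Sieve cuts alone can't isolate availability, because particles may act without feeding anything. Beads modestly increase SCFA, especially when fine, in day-long human stool cultures in minimal medium with 5% glucose. Findings vary between labs, so check your pig cultures. If finer beads yield more, write that availability may be only part of the explanation.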